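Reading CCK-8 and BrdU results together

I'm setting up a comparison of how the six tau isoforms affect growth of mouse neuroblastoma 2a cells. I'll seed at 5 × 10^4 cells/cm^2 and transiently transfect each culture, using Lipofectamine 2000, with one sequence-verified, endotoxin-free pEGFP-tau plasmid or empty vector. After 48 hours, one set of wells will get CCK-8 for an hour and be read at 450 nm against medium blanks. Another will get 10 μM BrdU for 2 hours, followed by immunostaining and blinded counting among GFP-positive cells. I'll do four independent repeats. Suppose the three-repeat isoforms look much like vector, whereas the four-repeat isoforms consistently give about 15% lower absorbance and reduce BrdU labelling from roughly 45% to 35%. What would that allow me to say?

Unequal transfection could shift a whole-well CCK-8 reading, but it would not readily explain a BrdU difference scored only among GFP-positive cells. Unequal tau per cell could, although it would have to split consistently between three four-repeat and three three-repeat constructs in the same backbone. Chance differences between plasmid preparations are unlikely to do that, and comparing cells of similar GFP brightness in your images would check for a systematic difference.

CCK-8 also measures reducing activity, so it could fall through altered metabolism or cell loss. BrdU gives you independent evidence of a cell-cycle change, and the sizes fit. Going from 45% to 35% is a relative drop of about 22%. If growth slowed similarly over roughly two doublings, you would have about a quarter fewer transfected cells, which untransfected neighbours could easily dilute to a 15% fall per well.

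You could say that, under these conditions, EGFP-tagged four-repeat tau modestly reduces Neuro-2a proliferation, with lower metabolic signal and a smaller fraction of cells in S phase, whereas three-repeat tau has no evident effect. The results would not identify the affected cell-cycle stage or exclude some accompanying cell death.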